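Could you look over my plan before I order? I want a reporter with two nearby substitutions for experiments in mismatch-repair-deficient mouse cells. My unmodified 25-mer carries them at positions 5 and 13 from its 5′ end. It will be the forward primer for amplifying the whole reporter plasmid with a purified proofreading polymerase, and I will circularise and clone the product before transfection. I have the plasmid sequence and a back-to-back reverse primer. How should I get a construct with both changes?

Order ordinary primers and follow standard plasmid mutagenesis.

A change at position 5 is at risk when the oligo itself enters mammalian cells and anneals to a replicating chromosome. There an endonuclease apparently removes the 5′ arm, so the outer change is usually lost. In repair-deficient cells, the remedy is three phosphorothioate linkages immediately 3′ of that change.

Your oligo is extended in a tube by a purified polymerase. It never meets that cellular activity, and both substitutions will be in double-stranded plasmid before the mouse cells see them. Backbone protection would add cost without benefit.

1. Check the primer's melting temperature with both mismatches included. It has twelve matched bases at its 3′ end, so lengthen that end if binding looks weak.
2. Confirm that the two primers' 5′ ends abut on the plasmid, since a gap would create a deletion.
3. Amplify a small amount of plasmid prepared from a Dam-positive cloning strain. Use the polymerase supplier's conditions, with an annealing gradient if needed.
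4. Run a sample on a gel and look for one band of full plasmid length.
5. Digest with DpnI to remove the methylated template, which is the usual source of unchanged clones.
6. Clean up the product, phosphorylate its ends with polynucleotide kinase, and ligate it.
7. Transform your cloning strain and select on the plasmid's antibiotic. Include a no-ligase control to gauge background.
8. Sequence a handful of clones across both substitutions and the junction, where shortened primers can leave small deletions.
9. Verify the whole reporter in one correct clone, then prepare that plasmid for transfection.

Expect the two changes to appear together. If clones have neither, revisit the template amount and the DpnI digestion.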